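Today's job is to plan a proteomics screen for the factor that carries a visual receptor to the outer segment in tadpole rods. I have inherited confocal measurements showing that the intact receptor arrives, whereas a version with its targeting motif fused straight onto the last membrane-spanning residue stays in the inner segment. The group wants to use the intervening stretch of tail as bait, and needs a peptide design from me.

Nothing separates helix from motif, so the deletion also took the basic flank that helps seat the helix. That alone might hold the receptor in the endoplasmic reticulum, and I could be fishing for a partner that does not exist. Before ordering bait, I will test the truncation bare, with the motif, with the first native basic residue, and with both. If only both together permit exit, the remaining stretch is unnecessary for that step. Precedent is limited to one receptor, but these clones cost far less than a screen.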